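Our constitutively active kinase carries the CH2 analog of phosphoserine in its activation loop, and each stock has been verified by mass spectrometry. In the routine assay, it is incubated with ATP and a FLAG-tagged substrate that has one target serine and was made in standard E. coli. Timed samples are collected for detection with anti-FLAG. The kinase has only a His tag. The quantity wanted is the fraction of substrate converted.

Most people would first run a Phos-tag gel until phosphorylated and unmodified substrate separate, and that is correct here. Long runs cause trouble when the protein being scored contains the phosphonate analog, whose band can lie much higher than the other forms and grow diffuse. Here the analog is confined to the kinase, which anti-FLAG does not detect. The substrate receives ordinary phosphate from ATP.

1. Include a reaction without ATP to locate unmodified substrate, and a phosphatase-treated late sample to confirm that the shift depends on phosphate.
2. Give the gel the full time needed to resolve phosphoserine from serine, since that separation is the measurement.
3. Soak the gel in transfer buffer with EDTA, then without it. Removing the bound metal improves transfer.
4. Blot, probe for FLAG and take an unsaturated exposure, so that both substrate bands can be measured fairly.
5. Compute conversion as shifted / (shifted + unshifted) at each time. Using a ratio within each lane limits errors from uneven loading.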